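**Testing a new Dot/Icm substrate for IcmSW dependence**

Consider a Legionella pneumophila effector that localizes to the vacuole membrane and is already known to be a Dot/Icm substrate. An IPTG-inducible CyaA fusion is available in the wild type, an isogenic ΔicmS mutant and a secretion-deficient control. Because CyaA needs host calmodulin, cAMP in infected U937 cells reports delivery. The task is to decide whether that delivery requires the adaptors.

Harvest the bacteria in late exponential phase, while the mutant still has as much DotL as the wild type. Once ΔicmS cells enter stationary phase, ClpAP breaks down this coupling protein, and even effectors that do not use IcmSW are exported less well. Conventional motile cultures thus exaggerate or mimic dependence, however closely they are matched. Younger cultures are suitable because their secretion system already functions.

To schedule the harvest, follow a growth curve and probe equal cell amounts for DotL every hour. For the assay, add IPTG early in exponential growth, so that about 2.5 hours of induction ends before DotL starts to disappear. Confirm comparable fusion levels, spin equal numbers of washed bacteria onto differentiated U937 cells, and read cAMP one hour later.

Subtract the secretion-deficient background from both readings and divide mutant by wild type. A low value indicates dependence when parallel controls give about one for RalF and far less for SdeA. If normally expressed RalF is also impaired, bring the harvest forward.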